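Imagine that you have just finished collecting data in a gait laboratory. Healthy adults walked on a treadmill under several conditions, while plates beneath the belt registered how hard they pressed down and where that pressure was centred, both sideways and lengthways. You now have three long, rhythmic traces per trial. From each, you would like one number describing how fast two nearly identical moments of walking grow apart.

You might fit every log divergence curve over one stride. But vertical force bends at around half to three quarters of a stride, so you would include plateau. Sideways pressure position needs one and a half to two strides, so you would stop early. Lengthways position repeats every step yet takes longest, so period cannot guide you. These timings were judged by eye, so plot your own curves until they flatten. Then, provided the fast rise supplies most of the height, take the slope between 10% and 90% of the climb from starting value to maximum.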